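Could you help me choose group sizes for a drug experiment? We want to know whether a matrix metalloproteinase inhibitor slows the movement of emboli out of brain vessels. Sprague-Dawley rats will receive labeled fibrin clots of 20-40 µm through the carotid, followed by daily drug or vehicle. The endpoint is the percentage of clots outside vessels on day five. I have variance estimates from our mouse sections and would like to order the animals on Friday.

Hold the main order, because your endpoint may have no denominator. Rats can clear clots this small within a day, even though mice retain some much longer. Both arms could be empty on day five, and no group size would fix that.

First run untreated rats, collected immediately and after 1, 3, 6 and 24 hours. Those times are a starting guess, and evidence for fast clearance is limited, so your own preparation must decide.

Include a small, counted dose of polystyrene microspheres in another color, and drop animals in which few arrive. From the same sections, calculate the fraction remaining as (clots/beads at time t) divided by (clots/beads immediately after injection), remembering that fragmentation pushes it upward.

Choose an endpoint with enough clots to locate against intravenous lectin and laminin staining. Base your power calculation on rat counts and variability at that time, and dose early enough for the drug to act.

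If clots disappear before appreciable crossing occurs, test the inhibitor on beads at about a week, and limit your conclusion to non-degradable particles.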